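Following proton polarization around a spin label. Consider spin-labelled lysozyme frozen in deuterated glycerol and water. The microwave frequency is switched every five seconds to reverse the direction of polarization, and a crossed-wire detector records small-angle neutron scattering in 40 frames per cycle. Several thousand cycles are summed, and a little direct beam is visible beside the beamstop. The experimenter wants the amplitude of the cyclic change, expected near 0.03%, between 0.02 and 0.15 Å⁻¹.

A quick analysis that divides by the beam spot and subtracts the cycle mean could get both the size and the sign of the low-Q amplitude wrong. Multiwire pixels can have their own frame-locked modulation, roughly 7 × 10⁻⁴, whose phase shifts between rows. Even illumination largely averages it away, but leaked beam strikes few pixels. Their modulation imitates a transmission change and spreads along the wires, producing a background that grows toward low Q. Neither mean subtraction nor further cycles will remove it.

Minimize the leakage, and leave the frames unnormalized by the spot. Measure matched solvent with comparable statistics, keeping the microwave cycle, trigger, frames, geometry and beamstop unchanged. On a common scale, form Z(Q,k) = I(Q,k) − ⟨I(Q)⟩ for each run, where k labels frames and the brackets denote the cycle mean. Take the amplitude from Z(lysozyme) − Z(solvent).

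This assumes that the detector behaves alike in both runs. The quoted size rests on one detector, so measure yours with the blank, and skip the subtraction only if its modulation is demonstrably negligible.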